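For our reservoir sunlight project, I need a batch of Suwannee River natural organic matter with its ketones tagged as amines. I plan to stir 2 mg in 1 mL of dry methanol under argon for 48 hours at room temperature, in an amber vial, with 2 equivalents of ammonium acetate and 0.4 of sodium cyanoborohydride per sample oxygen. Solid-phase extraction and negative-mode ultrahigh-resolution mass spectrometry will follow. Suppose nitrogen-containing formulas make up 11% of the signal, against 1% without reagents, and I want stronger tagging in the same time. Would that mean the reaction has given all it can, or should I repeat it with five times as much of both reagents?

At roughly 42% oxygen, my 2 mg contains about 53 µmol of oxygen atoms. That means about 105 µmol of ammonium acetate and 21 µmol of cyanoborohydride, or 0.1 M and 0.02 M. Most of the oxygen belongs to carboxyls, hydroxyls and ethers, leaving perhaps 2 to 6 µmol of ketone. Both reagents are therefore in excess, and it is tempting to conclude that more cannot help.

But an excess only tells me that the reagents should not run out. Ketones and ammonia form imines unfavourably, so only a small fraction is available for reduction at any moment. That fraction rises with ammonium concentration, and its capture rate rises with cyanoborohydride concentration. At 0.1 M ammonium I am dilute by preparative standards, and hindered or aryl ketones could easily remain unfinished after 48 hours. Five times as much of each in the same volume could accelerate those reactions severalfold, up to 25-fold in the ideal limit.

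Could 11% nevertheless be the ceiling? One endpoint cannot show a plateau, and signal share is not ketone conversion. Amines may ionise less well in negative mode, and the more polar products may be lost during extraction. Those biases obscure the absolute yield, but should be similar between batches worked up identically.

Extra hydride could reduce ketones straight to alcohols, but that is slow in near-neutral acetate buffer, and extra ammonium shifts the competition towards amination. The salts will dissolve, and extraction should remove most of them. The more credible risk is that ammonia adds nitrogen without reduction, for example at quinones, inflating the apparent tagging.

I will repeat with five times both reagents, about 41 mg ammonium acetate and 6.6 mg cyanoborohydride, keeping 1 mL and 48 hours. Stronger tagging is likely, though not certain, and probably less than fivefold. I will run a matching ammonium-only vial to check for nitrogen added without reduction, and do any acidification in the fume hood because it can release hydrogen cyanide.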